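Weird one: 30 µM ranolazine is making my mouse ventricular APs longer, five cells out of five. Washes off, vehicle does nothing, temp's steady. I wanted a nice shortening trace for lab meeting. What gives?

That's a real drug effect, and expected in mouse ventricular myocytes. At 30 µM, ranolazine blocks late sodium current but probably also inhibits potassium currents, so lengthening wins. Its best-known off-target is IKr, but that contributes little in adult mouse ventricle, so I wouldn't name the channel without voltage clamp data.

For your shortening trace, use the more selective blocker eleclazine (GS-6615) at 10 µM, pacing at 1 Hz. Even healthy myocytes have enough late current for it to shorten APD90.

If you can't get it in time, give ranolazine more late current to work on, though lengthening may still win. Record a baseline at 1 Hz, add ATX-II at about 3 to 10 nM until APD90 settles at a longer value, then add 10 µM ranolazine with the toxin still present. Allow about five minutes per step and look for partial reversal. Start low on ATX-II, since too much causes runaway afterdepolarizations, and include 0.1% BSA throughout to limit sticking to the tubing.

If you have no ATX-II, a few micromolar veratridine is an alternative. If ranolazine still won't shorten the AP, try 1 to 2 µM tetrodotoxin to check that the toxin's prolongation depends on sodium current.

Check the upstroke and overshoot in your five cells too, because peak sodium block can lower the peak and inflate measured APD. Overlaying the raw traces will show whether repolarization is really slower. I'd show those at lab meeting as well, since five out of five with washout is a respectable result.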